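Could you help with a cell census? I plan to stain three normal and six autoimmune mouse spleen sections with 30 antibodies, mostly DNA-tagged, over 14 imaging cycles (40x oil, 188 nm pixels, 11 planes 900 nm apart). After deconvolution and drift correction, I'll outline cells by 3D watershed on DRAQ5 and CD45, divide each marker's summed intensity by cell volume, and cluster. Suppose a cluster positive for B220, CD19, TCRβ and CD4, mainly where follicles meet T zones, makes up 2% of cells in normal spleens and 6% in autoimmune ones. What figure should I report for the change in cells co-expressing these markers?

I wouldn't report any figure for co-expression from these data. You could say that segmented objects with mixed B- and T-cell signal rose from 2% to 6%, but most are probably B cells and CD4 T cells touching each other.

Splenic lymphocytes are packed with their membranes tens of nanometres apart or less. Your pixels are 188 nm wide and your planes 900 nm apart, so adjoining membranes share voxels even after deconvolution. All four markers sit on those membranes, exactly where the watershed draws its boundary. Even a correctly outlined B cell will therefore collect TCRβ and CD4 from its neighbours, and some pairs will be merged outright. Dividing by volume removes neither error.

Could this account for a threefold difference? It easily could. The cluster combines two ordinary lineage profiles and lies where those lineages meet. Nor will the error cancel between groups, because autoimmunity can blur the T–B boundary and bring more T cells into follicles, increasing contacts. Some autoimmune strains do accumulate B220-positive T cells, but that would not explain CD19.

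Inspect a blinded sample of these objects from each mouse, plane by plane. Two nuclei or roughly doubled volume suggest a merger, while TCRβ confined to the side facing a T cell indicates spillover. A true co-expressing cell should have one nucleus, with both CD19 and TCRβ around its perimeter, including where no neighbour could supply them. Then correct for spillover and recluster. Any remaining candidates need confirmation in dissociated spleen, ideally by imaging flow cytometry.

Once the cells are reassigned, compare B–T contact frequencies per mouse, allowing for the abundance of each type. Increased mixing may be your real finding.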